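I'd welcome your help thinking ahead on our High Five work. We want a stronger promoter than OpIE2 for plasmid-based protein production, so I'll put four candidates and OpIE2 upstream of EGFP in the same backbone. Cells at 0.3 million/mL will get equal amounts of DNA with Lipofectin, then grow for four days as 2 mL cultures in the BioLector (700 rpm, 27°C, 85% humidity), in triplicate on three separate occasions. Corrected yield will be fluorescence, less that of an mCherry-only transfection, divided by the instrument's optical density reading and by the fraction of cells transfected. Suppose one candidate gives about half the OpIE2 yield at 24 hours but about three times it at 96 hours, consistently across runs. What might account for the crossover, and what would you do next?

Let's start with what we measure. The numerator is accumulated mature EGFP plus background, and we divide by light scatter and a transfected fraction. Going from half to three times OpIE2 is a sixfold swing, so any artefact must be large, construct-specific and time-dependent.

Suppose the candidate were really no better. Could background create the swing? Medium and cell autofluorescence change over four days, but a time-matched mCherry blank removes most of that. Background could distort the small 24-hour signals, but could hardly create a threefold lead over a well-expressed OpIE2 control at 96 hours.

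Could the denominator do it? Scatter responds to cell size, clumps and debris as well as number, and slower growth also dilutes EGFP less. If we score transfection by green cells, dim cells can be missed, inflating the corrected yield. In either case, we would see similar raw fluorescence but very different divisors. They would have to shift severalfold between cultures making the same protein from the same backbone, which is unlikely and easily checked in the existing data.

That leaves promoter timing as the likeliest explanation. OpIE2 is an immediate-early promoter that starts promptly with host factors alone. The candidate may start slowly and stay active longer, or be induced as density rises and nutrients fall. Because EGFP is stable, its level reflects accumulated production, so the candidate's synthesis rate probably overtakes OpIE2 well before the curves cross.

Next, we should plot blank-subtracted fluorescence, its slope and scatter separately, and confirm the 96-hour advantage by flow cytometry, viable counts and EGFP protein per millilitre. Then we can vary seeding density or refresh the medium to see whether the rise follows culture state or time since transfection. If the lead holds with a real target protein at production scale, we have a better promoter for four-day harvests.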